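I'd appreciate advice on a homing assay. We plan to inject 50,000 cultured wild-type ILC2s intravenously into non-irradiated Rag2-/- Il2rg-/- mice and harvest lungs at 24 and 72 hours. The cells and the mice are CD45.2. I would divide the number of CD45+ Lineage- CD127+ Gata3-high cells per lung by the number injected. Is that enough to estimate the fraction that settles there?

Your numerator could include residents. Uninjected lungs from at least one colony of this strain contain a few cells matching your gate, which matters when recovery is low. Other labs don't always find them, so test your stock.

Give about three hosts vehicle alone and process their lungs with a wild-type lung. Use viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25 stains, fluorescence-minus-one controls, and the same event target as for injected mice. If the wild-type gate is occupied and the hosts' is clear, your calculation stands.

If you find host cells lacking ST2 and CD25, requiring both markers on Gata3-high RORγt- cells is worth trying. However, that gate's support comes from mature ILC2s six weeks after marrow transfer. It could miss some of your cultured cells, and you couldn't assign anything negative for either marker.

Since early recovery may be near background, mark origin directly. Load the cells with a fixable tracking dye, keep the vehicle group, and use dye-positive ILC2s as your numerator.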